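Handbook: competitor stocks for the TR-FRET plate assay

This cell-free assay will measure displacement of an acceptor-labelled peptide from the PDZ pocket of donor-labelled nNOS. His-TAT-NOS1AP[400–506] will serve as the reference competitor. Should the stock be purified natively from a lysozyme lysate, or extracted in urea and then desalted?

1. Purify natively, following a working protocol. Denaturing preparations compete for this pocket about thirtyfold more weakly, and changing the detector will not repair the reagent.

2. Titrate each stock against the pocket probe. A pulldown can pass impaired material, because overall binding falls only about threefold in a no-wash format.

3. Fit the competition constant using the probe's dissociation constant for your nNOS batch, since the displacement midpoint also depends on assay conditions.

4. Accept stocks that match a native batch of the same construct on the same plate.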